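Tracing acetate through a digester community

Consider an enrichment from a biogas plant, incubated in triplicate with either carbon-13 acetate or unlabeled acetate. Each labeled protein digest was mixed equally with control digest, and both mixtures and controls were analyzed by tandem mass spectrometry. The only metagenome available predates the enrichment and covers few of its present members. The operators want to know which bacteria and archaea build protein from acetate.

Discard all de novo predictions with Casanovo scores of 0.99 or less before assembling the search database from the pooled runs. Weaker predictions include slightly misspelled versions of real peptides with unchanged mass. Since they were tailored to the observed peaks, they can defeat the correct sequence and still pass false discovery control. A methanogen's labeled peptide may then map to nothing, and no cleanup of the results will retrieve it. Strictness costs some true sequences but can produce a modest net gain.

Search the entries uncleaved at a 1% false discovery rate, and measure incorporation with MetaProSIP. Support for 0.99 comes only from defined or enriched communities and particular software, so rerun the entire search at looser and tighter thresholds. Prefer the one with the most labeled peptides that recur in at least two samples and match likely digester organisms. Monitor errors using database entries from an absent species and the fraction of hits lacking any reference. Finally, assign lowest common ancestors, equating leucine with isoleucine and demanding three replicated peptides per taxon.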